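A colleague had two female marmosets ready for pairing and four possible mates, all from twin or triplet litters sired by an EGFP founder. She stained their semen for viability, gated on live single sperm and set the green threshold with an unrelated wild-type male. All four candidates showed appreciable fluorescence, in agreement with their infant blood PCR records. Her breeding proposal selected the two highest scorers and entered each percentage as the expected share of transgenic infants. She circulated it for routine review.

The gating is sound, but the proposal has not shown that any of these males is a carrier. Marmoset littermates trade blood stem cells before birth, so the blood results could reflect a sibling's DNA. The cytometry offers no independent confirmation, because a non-carrier with a transgenic littermate can have around a third of his sperm in the positive gate and no detectable transgene in sperm DNA. That warning rests on one animal, and its frequency and cause are unknown.

Nor are the percentages transmission rates. The whole sperm peak tends to move, and the score records how much of it crosses the threshold. The proposal should be revised as follows.

1. List every male with a transgenic or untested littermate as unconfirmed, and withdraw the ranking.
2. Grow fibroblasts from skin biopsies, freeze and thaw them, and culture them again for at least five days to deplete blood-derived cells. Run PCR for the transgene and a host gene.
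3. Process skin from females born with brothers in parallel. Their treated cultures should be negative for the Y-linked gene SRY, or depletion is incomplete.
4. Test each male's sperm DNA beside known positive and negative samples, and pair only males positive in both sperm and fibroblasts. A double negative should not be expected to transmit, however high he scored. Repeat faint or conflicting results on purified sperm, since semen can contain immune cells and sibling-derived germ cells have not been ruled out.
5. For confirmed sons, predict transmission as 1 − 0.5^n for n inherited, unlinked, hemizygous insertions. Their father, if mosaic, would need test breeding instead.
6. Compare that prediction with the infants' genotypes, again using depleted fibroblasts.
7. Examine expression in the tissue the project needs, because an inherited transgene can be silent.

Approval of the pairings should wait for the fibroblast and sperm PCR results.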